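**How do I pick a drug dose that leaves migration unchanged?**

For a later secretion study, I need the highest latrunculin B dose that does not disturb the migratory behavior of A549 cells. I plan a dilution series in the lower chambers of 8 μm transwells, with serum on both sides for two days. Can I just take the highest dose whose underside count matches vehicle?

**Best answer:** That could select an active dose. In this setup, A549 cells cross and then drop into the lower well. Latrunculin B increases the number down there, even at times when the underside matches vehicle, so your secretion study could inherit an unnoticed effect.

Save the wells at every dose. After removing the medium, fix with 70% ethanol, wash twice in PBS and tally eight random floor fields at 100×. Plot floor and underside curves from three independent experiments, and choose the highest dose below the point where either departs from vehicle.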